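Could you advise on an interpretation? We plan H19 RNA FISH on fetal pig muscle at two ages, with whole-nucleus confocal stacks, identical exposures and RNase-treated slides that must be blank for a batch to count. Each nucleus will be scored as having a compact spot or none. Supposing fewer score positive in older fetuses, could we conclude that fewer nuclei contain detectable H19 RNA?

Nonspecific staining is the usual worry, but your RNase requirement covers that.

Your design does resemble a risky one, in which a gene's product is observed in place of the gene. A product that survives leaving its source can make the source seem to be somewhere it isn't. In this tissue, most single H19 spots lie away from both loci, probably because the RNA moves. Without RNA–DNA FISH showing coincidence, a spot locates only RNA.

For that to mislead you, however, your conclusion would have to depend on where the gene is. You ask only whether a nucleus contains the RNA, and a spot counts equally wherever it sits in your stack. Go ahead with RNA FISH alone, compare the positive fractions with fetuses as replicates, and report a decline as fewer nuclei with detectable H19 RNA.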